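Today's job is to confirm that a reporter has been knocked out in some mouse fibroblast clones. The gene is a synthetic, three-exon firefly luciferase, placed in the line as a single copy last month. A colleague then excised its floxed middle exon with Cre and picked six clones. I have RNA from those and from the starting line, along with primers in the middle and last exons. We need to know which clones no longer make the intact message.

Could anything else in these cells carry both primer sites? With a native mammalian gene I would look for retrocopies first. Those arise when spliced mRNA is reinserted into the genome, usually somewhere in the animal's ancestry, and a transcribed one can give a normal-sized band after a complete knockout. This target, though, is a synthetic insect sequence introduced once, a month ago. The mouse genome has no inherited copies of it, so the ordinary assay will do, with no diagnostic digest or cloning.

I will treat the RNA with DNase, make cDNA, and amplify all six clones alongside the starting line. Each sample gets a no-RT reaction and a housekeeping reaction, and the run gets a water blank. I expect the reporter band in the starting line and none in fully excised clones. If a clone is positive, I will suspect unexcised cells or contamination and recheck its genotype.

A blank lane with a good housekeeping band lets me report that the intact message is undetectable. If we also care about a shortened transcript, I will amplify from the first exon to the last.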